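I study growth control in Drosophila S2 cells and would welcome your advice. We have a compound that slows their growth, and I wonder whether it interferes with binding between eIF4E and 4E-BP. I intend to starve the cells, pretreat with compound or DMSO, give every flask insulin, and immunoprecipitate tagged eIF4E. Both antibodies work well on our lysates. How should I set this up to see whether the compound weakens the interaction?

The natural first attempt is to look for a fainter 4E-BP band in the treated, insulin-stimulated sample. However, insulin signaling itself releases 4E-BP from eIF4E. Your control could be nearly empty, and a compound that interrupts release would seem to strengthen binding. That difference can last all the way through the pull-down.

Begin with insulin alone, sampling at 0, 5, 15 and 30 minutes and lysing with phosphatase inhibitors. Choose a time when the decline has finished. Then prepare four flasks: DMSO, DMSO plus insulin, compound, and compound plus insulin. Do this on three separate occasions.

Divide 4E-BP by recovered eIF4E and set unstimulated DMSO to 1. For each pretreatment, subtract the unstimulated value from the insulin value. Matching baselines, with a drop in DMSO but little drop in compound, indicate blocked release. A lower baseline with compound would support your idea of weakened binding.

Check viability and total 4E-BP, whose abundance can change, and blot for activated insulin receptor and Akt. An upstream block could preserve the complex without the compound contacting either partner.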